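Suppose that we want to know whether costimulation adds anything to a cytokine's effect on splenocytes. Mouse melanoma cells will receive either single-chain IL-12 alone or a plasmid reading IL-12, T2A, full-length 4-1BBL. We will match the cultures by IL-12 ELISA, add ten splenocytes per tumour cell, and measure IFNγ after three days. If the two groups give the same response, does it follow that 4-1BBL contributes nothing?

Begin by separating what is measured from what is assumed. One product of a shared reading frame is assayed, and the other, which has a different destination, is taken on trust. Yet being translated together does not ensure that both arrive. A type II membrane protein can fail to appear on the cell when it follows a secreted protein. One unproven explanation is that the leading signal peptide ties the ribosome to the translocon, hindering a later protein that must leave its N-terminus in the cytosol.

Here the leader is IL-12 and the follower is 4-1BBL. For this pair, expect roughly a hundredfold fewer ligand-positive cells than separate plasmids would give, with no warning from the ELISA. Both groups would effectively offer IL-12 alone, and we would dismiss a signal that the splenocytes had scarcely received.

The membrane protein should therefore go first. Place 4-1BBL straight after the Kozak sequence, retaining its signal anchor and removing its stop codon. Follow it with T2A and then IL-12, keeping the signal peptide of p40 and omitting that of p35. At about 48 hours, confirm display by flow cytometry on intact cells as well as secretion by ELISA. This order leaves some twenty residues on the ligand's outer end, which is much better than losing display but may cost potency. Include a group given separate plasmids at equal total DNA mass, and require that it too shows no gain before calling the ligand dispensable in this assay.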